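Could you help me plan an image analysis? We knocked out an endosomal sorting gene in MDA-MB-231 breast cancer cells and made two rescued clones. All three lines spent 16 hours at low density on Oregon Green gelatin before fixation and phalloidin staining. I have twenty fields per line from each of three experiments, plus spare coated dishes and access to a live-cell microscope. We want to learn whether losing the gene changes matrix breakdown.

Holes in gelatin can come from protease working beneath a cell or from protease released on vesicles, and the second kind can change far more than the first. Scoring only under cells misses it, while a total per cell understates whichever changes more. I would proceed as follows.

1. Confirm that density and incubation time match across lines, because the distant readout does not correct for the number of secreting cells. Crowded cultures cannot be used.
2. Threshold the phalloidin image and fill holes. Field area minus this mask is your cell-free area.
3. Count dark spots with filenames hidden. If you automate, fix one threshold and size limit against hand counts, making sure small spots survive.
4. Incubate a coated coverslip without cells to estimate false spots. Bare patches between cells may be truly degraded.
5. Assign spots to inside or outside the mask. Inside spots overlapping actin puncta are likely invadopodia. Where spots merge, measure degraded area in each compartment.
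6. For each experiment, calculate 100 × cells with underlying spots ÷ all cells, underlying spots ÷ degrading cells, and **outside spots ÷ cell-free area**. Compare each separately. If outside spots do not exceed the blank, the first two suffice.
7. Film the lines on the same gelatin every 10 minutes for 16 hours, since fixed images cannot distinguish secretion from migration trails. Speeds on other coatings may not carry over. If the line with more distant spots is no faster, greater travel is unlikely to explain them, though more active cells could leave more footprints.
8. Run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Look for a candidate protease, such as MT1-MMP, together with CD63 at distant spots and in pelleted vesicles. Then deplete the protease and repeat all three readouts.

Evidence across cell types is thin, so let your own counts show which compartment responds.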